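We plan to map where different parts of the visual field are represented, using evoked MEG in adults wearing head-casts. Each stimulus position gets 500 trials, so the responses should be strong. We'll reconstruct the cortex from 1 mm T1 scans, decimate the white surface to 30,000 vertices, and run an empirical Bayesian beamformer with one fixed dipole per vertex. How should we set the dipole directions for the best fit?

You are choosing among estimates of a model input, so ask how far apart they must be before your data can tell. Any measurement is blind to small enough changes, and computing the same quantity more precisely may leave the predictions within the noise.

Here the tempting step is to repair the decimated mesh's normals, by restoring the full-resolution ones or averaging over patches. On the white surface, either turns them by only about 10°, while MEG needs roughly 15° even with a good signal. That is probably why neither improves model evidence. You could easily conclude that orientation doesn't matter, although peaks can move by 5–14 mm between methods, enough to alter your map.

Use link vectors, which join each white vertex to its pial partner. They lie about 25° from the normals and usually fit better, though the evidence is limited and doesn't establish the true direction of cortical columns.

Reconstruct both surfaces with one-to-one correspondence. Decimate one, keep the same vertices in the other, and copy the triangulation. At each white position w, with pial partner p, set the orientation to (p − w)/‖p − w‖ and recompute the lead fields. Invert the same data with these and with the decimated normals, counting a free energy gain above 3 as an improvement.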